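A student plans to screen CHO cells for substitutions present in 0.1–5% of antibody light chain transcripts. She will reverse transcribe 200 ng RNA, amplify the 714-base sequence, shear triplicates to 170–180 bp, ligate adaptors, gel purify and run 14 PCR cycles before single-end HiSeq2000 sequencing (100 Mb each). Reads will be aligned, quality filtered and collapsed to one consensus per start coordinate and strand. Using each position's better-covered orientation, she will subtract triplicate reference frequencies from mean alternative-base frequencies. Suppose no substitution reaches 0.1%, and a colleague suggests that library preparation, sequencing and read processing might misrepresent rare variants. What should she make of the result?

The decisive detail is the collapse to one consensus per start coordinate and strand. A 714-base amplicon offers at most about 1,400 such combinations. Assuming 100-base reads, 100 Mb gives roughly a million reads, so each combination collects around 700. These mostly represent independent molecules that happened to shear at the same place, yet the pipeline treats them as copies of one molecule.

A substitution present in 1% of transcripts would appear in about seven of those 700 reads, and one at 5% in about 35. Both would be outvoted in essentially every group, leaving a wild-type consensus. Triplicates and reference subtraction cannot recover information that has already been discarded.

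The colleague is therefore right about read processing. Shearing, ligation, gel purification and 14 PCR cycles should generally treat molecules differing by one base much alike, but the consensus step erases variants throughout the range she wants to measure. She would get this negative result whether or not they were present.

She should reanalyse the existing reads without collapsing them, counting high-quality bases at each position and comparing with identically processed references. Raw coverage is roughly 140,000-fold, so a 0.1% variant would give about 70 reads per orientation, although enzyme and sequencing errors will limit confidence near that level. Known mixtures would establish her detection limit. Until then, she cannot conclude that the transcripts are free of rare substitutions.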